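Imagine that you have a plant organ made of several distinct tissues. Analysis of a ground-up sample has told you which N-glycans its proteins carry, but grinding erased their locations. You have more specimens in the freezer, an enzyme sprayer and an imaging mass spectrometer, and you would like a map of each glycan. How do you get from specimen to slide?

Habit says to cut frozen sections, but those can give you no glycans at all. Possibly the glycoproteins wash off, or the enzyme cannot reach them. So give the intact tissue 24 hours in 10% formalin, then embed it in paraffin. Section, dewax, rehydrate and steam for half an hour in citraconic buffer near pH 3. Now dry the slide directly, because rinsing removes the acidity your enzyme, PNGase H+, requires. The evidence is slim and labs report mixed outcomes, so confirm glycan signal on one section first.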